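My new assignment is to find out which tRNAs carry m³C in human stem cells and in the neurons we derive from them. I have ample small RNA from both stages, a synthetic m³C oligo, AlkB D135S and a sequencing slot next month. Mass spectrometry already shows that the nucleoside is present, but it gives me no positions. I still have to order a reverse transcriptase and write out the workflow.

The signal arises because a methyl group at N3 disrupts cytidine's pairing with guanine. A reverse transcriptase arriving there may stop, insert G anyway, or insert a wrong base and continue. I need that last outcome as often as possible, which makes the enzyme my biggest decision.

My instinct is to buy error-prone HIV-1 RT or obtain RT-1306, but neither general fidelity nor skill at m¹A predicts behavior at m³C. ProtoScript II, though an M-MuLV derivative, tends to stop less there than HIV-1 RT and mutate slightly more than either. I will order it. The ranking has thin support across sequences, and more magnesium might help the HIV enzymes, which I can check with my oligo.

1. I will spike in the oligo and then ligate the 3′ adapter.
2. I will give two-thirds of the RNA two hours with AlkB D135S at 25 °C and divide the rest into untreated replicates.
3. I will run ProtoScript II in its supplied buffer with 1 mM dNTPs and 10 mM DTT for one hour at 42 °C. I will add 16 hours at 35 °C, though that extension's value is uncertain.
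4. I will attach the second adapter to the cDNA to preserve truncated copies.
5. After sequencing, I will sort spike-in reads into stops before the site, stops just after it, and read-through. My score is mutated read-through reads over all reads reaching the site, including stops.
6. For each cytidine, I will divide non-C calls by coverage, expecting mostly T, and compute AlkB sensitivity as 1 − (treated rate / untreated rate).
7. I will initially require 20 reads, 20% mutation and 50% sensitivity, tuning these minimums against unmodified cytidines and replicate agreement.

Position 32 of serine and threonine tRNAs is my positive control. Differences between stages remain relative without calibration, and new sites need independent confirmation.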